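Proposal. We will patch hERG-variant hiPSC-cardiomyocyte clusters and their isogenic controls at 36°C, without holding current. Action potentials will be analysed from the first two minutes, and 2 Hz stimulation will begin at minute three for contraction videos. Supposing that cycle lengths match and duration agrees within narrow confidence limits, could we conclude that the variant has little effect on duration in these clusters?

Review. Genetic background would be most readers' worry, but the controls are isogenic.

I looked harder at the stimulation, because a tool that acts on living cells can reshape what it measures, much as the stain SiR-actin can distort cell outlines. Pacing can make different lines appear equal, probably by launching beats before their late-diastolic voltages separate, and fast rates drop clusters with long action potentials.

Both problems require the analysed beats to be driven. Yours are collected before the first pulse, so diastole runs its full course and no cluster has to follow a stimulus to contribute. The conclusion would stand for these spontaneously beating clusters. Proceed as written, averaging at least ten consecutive stable beats per cluster and reporting the duration difference with its confidence interval.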